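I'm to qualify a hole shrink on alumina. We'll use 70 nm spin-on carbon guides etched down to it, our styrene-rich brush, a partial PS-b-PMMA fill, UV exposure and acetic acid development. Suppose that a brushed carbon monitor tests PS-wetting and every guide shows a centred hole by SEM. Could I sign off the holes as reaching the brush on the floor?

Both observations would skip the second material. A treatment proven on one surface can leave another favouring the opposite block. If that surface is the floor, it can acquire a layer of core blocks, buried under their chemically attached partners. Alumina might do this, and I'd be passing blocked holes as open.

So I couldn't sign. On TEOS, a brush that makes carbon PS-wetting can leave the floor PMMA-wetting, and a PS plug tens of nanometres thick results. I don't know that alumina follows suit. I'll anneal a lamellar film of 1.25 periods on brushed and bare alumina, with bare silicon oxide as my PMMA-wetting reference. Holes in the film on brushed alumina, matching the reference, would warn of a plug. Cross-sectional TEM of developed guides should settle it, and give me the thickness to clear with directional oxygen plasma.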